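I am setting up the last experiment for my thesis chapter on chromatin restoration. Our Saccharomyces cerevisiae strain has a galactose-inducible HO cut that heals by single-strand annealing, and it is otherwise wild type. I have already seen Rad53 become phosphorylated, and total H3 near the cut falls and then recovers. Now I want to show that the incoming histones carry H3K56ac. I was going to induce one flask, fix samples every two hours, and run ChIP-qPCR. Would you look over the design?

The natural approach is to follow H3K56ac per H3 in one untreated flask and wait for a rise, but that trace will probably stay about level even if marked histones arrive. Sirtuins, presumably Hst3 and Hst4, appear to take the acetyl group off too fast for it to accumulate. Your Rad53 shift offers no assurance, because checkpoint downregulation of Hst3 cannot be relied on to protect the mark after one repairable cut. You need to block removal.

1. Grow two flasks, and give one 25 mM nicotinamide. Adding it with the galactose puts it in place ahead of reassembly. Keep it there for the whole experiment.
2. Take a sample before cutting, then track cleavage and repair product in both flasks. Tighten your two-hour spacing around the first appearance of product. The signal fades even in nicotinamide, so late samples can miss it.
3. Split every chromatin sample between H3K56ac and total H3 antibodies, saving some as input.
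4. Run qPCR roughly 0.6 kb from the HO site and at a locus that is never cut.
5. For each, calculate R = (H3K56ac IP/input)/(H3 IP/input), then divide by the starting R. Draw separate curves for the loci, as the inhibitor can alter acetylation across the genome.
6. Repeat your Rad53 blot on both flasks to see whether the drug changes the checkpoint.

You are looking for a temporary increase at the break with nicotinamide, with nothing comparable in the untreated flask or at the control locus. Your H3 recovery remains the evidence for assembly itself. Should the treated curve also be level, blot bulk H3K56ac to confirm that the drug worked, test the antibody on an rtt109 deletion, and consider background from nearby transcription.

This expectation rests on one break in one strain background, so establish the peak's height and timing yourself. In your chapter, describe rapid deacetylation as an inference, since nicotinamide identifies neither the enzyme nor its rate.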